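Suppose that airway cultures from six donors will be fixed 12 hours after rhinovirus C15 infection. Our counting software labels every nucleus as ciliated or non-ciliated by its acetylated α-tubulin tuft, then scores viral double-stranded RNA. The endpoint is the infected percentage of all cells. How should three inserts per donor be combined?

The labels rely on a feature that injury can erase, which distorts any count restricted to labelled cells. In damaged zebrafish retina, many apparent macrophages similarly lack their usual reporter and are missed. Rhinovirus C can remove tufts from cells that retain the ciliated-lineage factor FOXJ1. Findings vary between laboratories, so anyone asking which cell type is infected should check, assigning identity by FOXJ1 and recording cilia separately.

This endpoint, however, adds the two classes together. A mislabelled cell changes columns without changing either total. Keep the software as it is, divide all infected cells by all nuclei in each insert, and average the three inserts, giving six independent donor values.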